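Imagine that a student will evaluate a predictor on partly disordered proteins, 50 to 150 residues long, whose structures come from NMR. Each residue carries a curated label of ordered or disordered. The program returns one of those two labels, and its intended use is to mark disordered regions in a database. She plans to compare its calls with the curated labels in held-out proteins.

1. When must a predictor beat the ordering coil > strand > helix?

It must when an advance in graded flexibility prediction is claimed, because several established tools do not rank NMR ensemble variation significantly better than that ordering.

2. Does that requirement apply to her?

No. Her program sorts residues into two classes, and she claims nothing about degrees of flexibility.

3. How should she proceed?

She should score the calls against the disorder labels as planned, reporting ordinary classification measures such as sensitivity, specificity and precision.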